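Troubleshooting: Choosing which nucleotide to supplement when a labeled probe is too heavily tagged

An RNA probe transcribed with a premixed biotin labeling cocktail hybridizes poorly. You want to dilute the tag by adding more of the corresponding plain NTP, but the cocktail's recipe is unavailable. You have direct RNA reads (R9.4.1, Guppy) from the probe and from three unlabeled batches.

Establish which base is tagged before supplementing. Overall mismatch totals may suggest UTP even when the biotin is on C, because added errors can collect at U, already the least reliably called base.

For every well-covered position, divide mismatches by matches plus mismatches, then subtract that position's mean in the unlabeled batches. Sort the differences. Your candidate is the base overrepresented in the highest 5% compared with both the lowest 5% and the whole probe. This approach has had little validation, so try that NTP in a small reaction first.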